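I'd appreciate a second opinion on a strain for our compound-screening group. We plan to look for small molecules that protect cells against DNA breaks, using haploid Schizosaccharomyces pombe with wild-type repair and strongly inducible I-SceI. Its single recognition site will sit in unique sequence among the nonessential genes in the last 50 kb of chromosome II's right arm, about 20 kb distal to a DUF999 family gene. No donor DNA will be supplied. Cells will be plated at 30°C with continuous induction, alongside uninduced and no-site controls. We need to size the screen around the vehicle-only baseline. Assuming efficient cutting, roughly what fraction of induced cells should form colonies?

The usual expectation is that continuous cutting without a donor kills nearly every haploid cell. Accurate rejoining restores the site, both sister chromatids get cut, and only rare mutated junctions escape, giving around one percent survival or less. That estimate assumes that a cell must rejoin this break to form a colony, which needs examining at this position.

Everything distal to the site is dispensable, so losing the fragment should be tolerated if the chromosome gains a stable end. Direct telomere addition is probably too inefficient to raise survival much. Resection, however, can travel tens of kilobases in fission yeast, and the unique sequence around the site stops mattering once it exposes a repeat. At a few kilobases per hour, it would reach the DUF999 gene within several hours, plausibly while the checkpoint still holds the cell.

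That family has closely related copies near other chromosome ends, so the genome supplies its own donors. Invasion of a suitably oriented copy could allow break-induced replication out to a telomere, replacing the tip and permanently removing the recognition site. Continuous induction would then exert no further selection. The uninduced and no-site controls would both grow normally and reveal nothing about this route, while high induced survival could be mistaken for poor cutting.

The likely baseline is therefore high, on the order of half the cells or more, possibly approaching the uninduced count. The exact fraction is uncertain because it depends on repeat identity and orientation, but substantial survival seems considerably more likely than rare escape. That would leave little room to detect protection. The screen should not be sized around low survival, and the better plan is to move the site to an internal region flanked by essential genes and free of nearby repeats, then measure the vehicle baseline in a small plating pilot.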